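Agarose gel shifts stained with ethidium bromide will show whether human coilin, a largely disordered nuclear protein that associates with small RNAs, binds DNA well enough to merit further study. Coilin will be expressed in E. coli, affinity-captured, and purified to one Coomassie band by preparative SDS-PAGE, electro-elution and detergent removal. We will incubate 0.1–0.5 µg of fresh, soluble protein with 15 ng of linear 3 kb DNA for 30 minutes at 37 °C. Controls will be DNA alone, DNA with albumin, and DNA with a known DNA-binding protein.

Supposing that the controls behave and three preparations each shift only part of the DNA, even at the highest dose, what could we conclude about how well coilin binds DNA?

The gel will show how much ethidium-stained DNA still runs at its usual position, and it is tempting to read a large remainder as weak binding. At about 63 kDa, 0.5 µg of coilin is 8 picomoles, while 15 ng of your DNA is about 8 femtomoles. That is a thousand proteins per molecule, or one for every three base pairs, so too little total protein is an unlikely explanation. Complexes can dissociate during electrophoresis, although with so many potential sites, tight binding should still retard most of the DNA.

That arithmetic assumes the coilin is available to bind. Denaturation in SDS might leave some inactive, but a largely disordered protein has relatively little structure to recover, and yours is soluble after detergent removal. I would rank that as a smaller concern.

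What the protein brings with it matters more. An RNA-associated protein with basic stretches meets abundant bacterial RNA during expression and lysis, and can carry it through affinity capture. SDS should disrupt most such complexes, but RNA also migrates towards the positive electrode, so fragments in the excised slice can be electro-eluted and rebind once detergent is removed. Coomassie would not reveal them. Just 3 percent contamination by mass would put 15 ng of RNA into your highest dose, matching the DNA, and more could occupy much of the binding surface. Raising the dose adds competitor in step, three preparations would share the problem, and none of your controls tests for it.

You could conclude that the preparations have some DNA-binding activity, but not that coilin binds weakly or should be dropped. I am confident of that limit, while masking by bacterial RNA is a plausible risk rather than a certainty. Before deciding, check the protein alone for nucleic acid by its 260 to 280 nm absorbance ratio, and compare shifts using RNase-treated and mock-treated coilin, including an RNase-only lane with DNA because that enzyme can itself bind it.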